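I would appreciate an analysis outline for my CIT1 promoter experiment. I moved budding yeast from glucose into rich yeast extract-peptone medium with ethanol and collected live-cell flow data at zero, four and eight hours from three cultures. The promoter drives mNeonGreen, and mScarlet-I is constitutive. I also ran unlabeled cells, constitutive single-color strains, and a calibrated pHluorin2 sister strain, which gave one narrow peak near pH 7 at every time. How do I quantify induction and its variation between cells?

Use the ordinary green/red ratio. It becomes unreliable when glucose withdrawal strongly acidifies a subset of cells, as happens in carbon-free or minimal ethanol medium. Those cells lose mNeonGreen fluorescence while keeping mScarlet-I, and one then needs a red reporter divided by forward scatter. Your sister strain stayed uniformly near neutral in rich ethanol medium, so that cause is absent and your construct is suitable.

1. Remove debris using forward and side scatter, then exclude doublets and budding cells using pulse shape. Apply the same gating rules throughout, and confirm that detector settings match across samples.
2. Estimate background in each channel from unlabeled cells at the matching time, and subtract it. Use the single-color strains to correct any spillover.
3. Keep cells whose red signal is clearly above background, since a denominator near zero makes ratios unstable. Record the fraction excluded. Do not filter on green, because that would discard weak responders.
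4. Divide corrected green by corrected red for each cell. This removes much of the variation due to size and general expression capacity.
5. Take the median ratio for each culture at each time. Calculate fold induction by dividing the four-hour and eight-hour medians by that culture's starting median. If starting green is indistinguishable from background, report the ratios themselves.
6. Plot red alone over time as well. Constitutive promoters can change with carbon source, so describe induction as relative to your reference.
7. Show each ratio distribution and summarize its spread as the interquartile range divided by the median. If a second peak appears reproducibly, you can investigate it as a difference in expression.
8. Report all three culture values with their mean and spread, treating cultures as the replicates in any statistical test.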